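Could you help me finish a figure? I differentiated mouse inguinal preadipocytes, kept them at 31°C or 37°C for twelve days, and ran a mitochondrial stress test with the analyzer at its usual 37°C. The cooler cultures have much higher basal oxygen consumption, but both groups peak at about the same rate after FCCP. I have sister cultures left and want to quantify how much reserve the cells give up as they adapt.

Use those sister cultures to measure both groups at 31°C before concluding that they give up any. Cool-adapted adipocytes can have a higher FCCP maximum that shows at 31°C and disappears at 37°C. Their basal increase, roughly 2.5-fold, persists at either setting, so a warm run can falsely suggest that adaptation consumed the reserve.

1. Run both groups side by side at 31°C, and again on a separate plate at 37°C.
2. Give each plate about 90 minutes without CO2 at its assay temperature beforehand.
3. Titrate FCCP in all four conditions, starting at 1 µM.
4. Subtract each well's rotenone/antimycin-resistant rate from its initial and peak rates, then normalize to DNA. Reserve is the corrected maximum minus the corrected basal rate.
5. Compare groups within each assay temperature, and test the interaction between culture and assay temperature for each parameter.

If the adapted cells peak above controls only at 31°C, your first run concealed added capacity. Back that up with the mitochondrial-to-nuclear DNA ratio, respiratory complex blots, and ADP-stimulated respiration in isolated mitochondria.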